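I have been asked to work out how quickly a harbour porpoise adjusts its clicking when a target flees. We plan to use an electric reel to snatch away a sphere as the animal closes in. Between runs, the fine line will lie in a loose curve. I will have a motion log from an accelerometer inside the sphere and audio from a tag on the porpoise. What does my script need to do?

That loose curve of line catches my eye. With slack, a sphere's accelerometer can register motion about 100 ms before the echo range reverses, enough to double a fast latency. The evidence is thin, so I must measure our own gap. It might reflect tightening and rotation that the porpoise misses, or detectable movement as the sphere gathers speed. I therefore can't assume either end is the cue. I will synchronise the recorders, stack the echoes click by click, and report latency from accelerometer onset, first echo change and range reversal.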